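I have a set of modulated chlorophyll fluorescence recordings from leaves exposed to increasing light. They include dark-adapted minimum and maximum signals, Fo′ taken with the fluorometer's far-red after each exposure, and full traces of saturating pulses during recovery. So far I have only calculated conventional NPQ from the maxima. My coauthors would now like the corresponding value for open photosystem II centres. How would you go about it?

Calibrate the far-red before using Fo′. Switching it on can intensify the measuring light, which inflates Fo′ and masks quenching. At your usual settings, measure an inert fluorescent target's on/off signal ratio, then divide far-red readings by that factor. After subtracting photosystem I background from every signal, calculate (Fo/Fo′ − 1) × Fm/Fo.

Confirm the answer using recovery pulses where centres have reopened. For each leaf, regress Fm/F′ − 1 on Fm/Fm′ − 1, taking F′ immediately before the pulse. Each pair is practically simultaneous, and the slope should reproduce your open-to-closed NPQ ratio.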